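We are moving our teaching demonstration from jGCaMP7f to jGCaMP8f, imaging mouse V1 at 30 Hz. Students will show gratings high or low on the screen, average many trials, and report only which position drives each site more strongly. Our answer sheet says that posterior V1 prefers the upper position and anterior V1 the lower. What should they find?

They should find the same thing. Reusing an expectation across instruments goes wrong when it embeds a quantity that the change alters, and amplitude is such a quantity. For gratings at 30 Hz, jGCaMP8f peaks are about 0.4 times those of jGCaMP7f despite larger single-spike responses, probably from both missed peaks and less build-up. An amplitude norm would need converting at a matching stimulus and frame rate.

Your answer sheet, however, contains only a ranking within each site. Both positions are recorded with the same indicator, and shrinking both responses does not reverse the retinotopic map. Expect smaller traces, keep the sheet, and run the demonstration as usual.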